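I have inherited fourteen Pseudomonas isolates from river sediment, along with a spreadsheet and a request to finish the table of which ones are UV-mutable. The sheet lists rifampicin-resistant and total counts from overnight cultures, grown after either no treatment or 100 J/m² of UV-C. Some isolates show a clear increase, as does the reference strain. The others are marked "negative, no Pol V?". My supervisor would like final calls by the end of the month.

Every negative rests on one high dose, and nobody recorded survival. A mutant has to live to be counted, and an overnight culture can look healthy after nearly all its founders died. Pseudomonads that barely respond at 100 J/m² can give severalfold to tens-of-fold induction around 5 J/m². Even isolates with several Pol V operons can be UV-sensitive, so I cannot infer missing genes or discard the fragile ones.

More replicates would reproduce the same bias, and the reference strain may just be tougher. For now, I will relabel the negatives "inconclusive; lower doses not tested". The clear positives stand, although they may be underestimates.

My plan has six steps, and the first matters most.

1. I will split independent mid-exponential cultures across 0, 2, 5, 10, 20 and 100 J/m², holding medium, density and liquid depth constant so that shielding does not vary.
2. Controls with and without Pol V will get the same exposures, because modest induction is possible without it.
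3. I will measure survival immediately from those suspensions, since survival under irradiation on agar may differ.
4. After overnight regrowth in darkness, I will divide resistant cells by total viable cells to obtain mutant frequencies.
5. I will calculate induction at each dose as the median irradiated frequency over the median unirradiated frequency, and apply a rank-based test corrected for multiple comparisons.
6. If the lowest dose responds most strongly or still kills heavily, I will go lower. If nothing dies anywhere, I will check the lamp and shielding before trying larger doses.

The table will give induction, dose and survival together. I will write "not detected" only where low doses with good survival were included. Crediting Pol V would take genetic evidence, ideally deletion and complementation.

The evidence behind this approach is narrow and establishes no mechanism, best dose or safe survival level, so each isolate's own curve must guide me.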